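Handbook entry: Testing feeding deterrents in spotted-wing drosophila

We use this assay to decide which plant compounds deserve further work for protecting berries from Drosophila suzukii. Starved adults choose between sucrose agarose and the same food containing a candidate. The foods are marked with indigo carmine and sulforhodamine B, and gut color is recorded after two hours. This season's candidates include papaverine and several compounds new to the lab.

Always pair papaverine with sulforhodamine B, and omit the dye swap for this candidate.

1. Use 0.5 mg/mL sulforhodamine B in papaverine food and 0.25 mg/mL indigo carmine in plain food, alternating only their positions. Papaverine can reduce the blue dye's visibility over time, so the reverse pairing can conceal feeding, inflate deterrence and lower apparent participation.
2. Include plates of red versus blue sucrose, because fixed colors leave dye preference uncancelled.
3. Compare each dye with and without every candidate's highest dose, fresh and after the full storage and feeding period. The papaverine evidence is qualitative and may not apply to other compounds. Keep a fading dye out of that candidate's food, and swap dyes for other candidates when both stay visible.
4. Dissect adults fed each dyed food alone to confirm detection in this species. Consult step 3 if guts are faint, since low intake looks similar.
5. Calculate preference as (candidate color − plain color)/(all colored flies, including purple), so that deterrence is negative. Report the colored fraction separately and require 50%, so that a few feeders cannot decide the result.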